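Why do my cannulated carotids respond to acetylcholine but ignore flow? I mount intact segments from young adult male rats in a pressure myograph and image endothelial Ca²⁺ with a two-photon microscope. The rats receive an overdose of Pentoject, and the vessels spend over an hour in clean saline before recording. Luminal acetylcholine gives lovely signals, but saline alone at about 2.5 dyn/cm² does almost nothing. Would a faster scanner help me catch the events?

Look at how the rats are killed before buying a scanner. Pentoject can shut down almost the entire flow response in rat carotid endothelium. The exposure happens in the animal, so it comes with the artery whichever rig you use, and you cannot count on clean saline to reverse it.

Those lovely signals do not rule this out. Shear is thought to work through the endothelium's own release of acetylcholine, so supplying acetylcholine yourself tests only the later part of the pathway.

First collect a timed sample of outflow to verify perfusion. Then kill a few rats with rising CO₂ at your approved fill rate, confirming death by an approved method away from the neck. Run their vessels alongside Pentoject vessels at the same pressure, shear and scan settings. Count the cells responding to plain saline flow, and separately those responding to 100 nM acetylcholine. If flow works only after CO₂, you have your explanation.

I would use CO₂ routinely. Should you need an injectable, Euthatal seems to leave flow signalling intact, but only one laboratory's work supports that distinction. Put your exact product through the same check and log its batch.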